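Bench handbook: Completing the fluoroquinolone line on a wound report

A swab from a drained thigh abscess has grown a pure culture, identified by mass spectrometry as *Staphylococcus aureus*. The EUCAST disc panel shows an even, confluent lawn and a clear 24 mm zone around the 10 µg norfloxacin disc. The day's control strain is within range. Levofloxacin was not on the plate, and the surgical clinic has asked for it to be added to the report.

A zone forms as norfloxacin diffuses through the agar and stops growth wherever its concentration is high enough. Fluoroquinolones share their targets, so mutations that confer levofloxacin resistance also shrink the norfloxacin zone, usually to below the screening cutoff of 17 mm. This is why one disc can answer for both drugs.

1. Check the lawn and the control. Inoculum and disc potency affect the diameter, and both checks are satisfactory here.

2. Read the species name before interpreting the number. The cutoff works only if resistance brings the zone below it. In *Staphylococcus pettenkoferi*, zones are normally around 36 mm, so a resistant isolate can lose more than 10 mm and still pass. A reading of 24 mm in that species would mean holding the result and measuring the levofloxacin minimum inhibitory concentration (MIC).

3. Decide whether that concern applies. This isolate is *S. aureus*, for which the screen is well validated, and 24 mm is an ordinary size for the species. The zone therefore gives no reason to order an MIC.

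4. Apply the cutoff as usual. Since 24 mm is at least 17 mm, the screen is negative and the levofloxacin category can be inferred.

5. Report levofloxacin as "susceptible, increased exposure" (I). This is the category EUCAST assigns to screen-negative staphylococci, and it tells the prescriber that the higher dosing regimen is needed. It does not mean that the test was borderline.

6. Record the species, the diameter and the fact that the category was inferred, so that a reviewer can trace the decision. Release the report to the clinic today without further testing.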